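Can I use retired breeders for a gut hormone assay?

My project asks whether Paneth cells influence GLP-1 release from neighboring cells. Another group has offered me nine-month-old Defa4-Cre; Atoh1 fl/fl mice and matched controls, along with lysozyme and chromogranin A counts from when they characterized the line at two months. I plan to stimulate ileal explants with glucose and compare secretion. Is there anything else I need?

Best answer: You need counts at nine months. With age, this cross can lose small intestinal secretory cells broadly while the colon stays intact. Low GLP-1 could simply mean that the enteroendocrine cells making it are gone.

The timing is poorly established, so stain ileum adjoining your explants for chromogranin A, GLP-1, MUC2 and lysozyme. Compare counts per crypt-villus unit with controls, using colon to verify the first three stains. If the loss extends beyond Paneth cells, switch to young mice validated the same way.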